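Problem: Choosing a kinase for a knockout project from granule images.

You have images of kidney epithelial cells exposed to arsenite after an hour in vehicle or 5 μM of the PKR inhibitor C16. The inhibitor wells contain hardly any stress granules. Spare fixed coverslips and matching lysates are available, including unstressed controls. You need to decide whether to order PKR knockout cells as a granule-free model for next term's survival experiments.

Most people would order the knockout, but it may still make granules. This C16 pretreatment can nearly eliminate them with eIF2α phosphorylation intact. Like actinomycin D, it sends nuclear HuR and TIA-1 into the cytoplasm.

First stain the spare coverslips for HuR and divide each cell's mean nuclear intensity by its mean cytoplasmic intensity. Blot the lysates for phospho-eIF2α. A ratio below vehicle with sustained phosphorylation points to a downstream or parallel block, although relocation is only a correlate. Check whether PKR knockdown removes granules before committing to the model.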